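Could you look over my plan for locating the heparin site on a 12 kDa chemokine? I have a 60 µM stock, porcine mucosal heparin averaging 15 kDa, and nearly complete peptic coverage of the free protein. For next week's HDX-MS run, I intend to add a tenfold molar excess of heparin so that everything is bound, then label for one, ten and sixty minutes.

One long heparin chain can bind several proteins, so even equimolar heparin may protect the whole protein and ruin coverage. Start instead with five proteins per chain, which means 0.18 mg/mL heparin for 60 µM chemokine. Run 2:1 and heparin-free samples alongside, and add a label of 30 seconds or less, because localized protection may show only early. Keep the least heparin that gives reproducible, localized protection, increasing it gradually if nothing changes. Experience varies between labs, so check uptake, envelopes and coverage in a deuterated pilot first.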